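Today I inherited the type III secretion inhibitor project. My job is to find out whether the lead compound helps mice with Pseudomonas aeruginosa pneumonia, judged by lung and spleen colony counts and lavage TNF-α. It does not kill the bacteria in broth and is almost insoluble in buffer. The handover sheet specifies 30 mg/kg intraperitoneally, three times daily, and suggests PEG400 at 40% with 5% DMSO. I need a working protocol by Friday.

This compound is meant to disarm bacteria, so I can only see it work if the controls develop proper disease. The suggested solvents threaten that. That much PEG400 blocks P. aeruginosa growth in culture, the DMSO hinders it, and the pair can bring down organ burden and inflammation without being injected near the infection. Giving controls the same solvents makes the comparison fair, but it cannot put back the disease they removed. Saline controls alone would flatter the drug. My first requirement is therefore a carrier that leaves the infection alone.

At 10 mL/kg, I need 30 divided by 10, or 3 mg/mL. I will make 20% w/v hydroxypropyl-β-cyclodextrin in sterile water and sonicate the powder into it, with no DMSO stock. Then I will check pH and tonicity, pass the clear solution through a sterile filter, and measure its content when fresh and after storage. My fallback is a hydroxypropylmethylcellulose suspension, which rules out intravenous use.

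Next I will follow the challenge strain's growth in plain medium, in each ingredient and in the finished carrier. Nutrients must be equal throughout, and a slower curve counts as a warning even if the culture eventually turns cloudy.

The most important check comes after that. Infected mice will get either carrier or the same volume of saline, intraperitoneally three times daily, and I will measure all three outcomes. The carrier passes only if its effects are slight compared with what I expect from the inhibitor. Little is known about this interference in lungs or at my dosing frequency, and the substitutes have no guarantee either.

The final protocol will have saline, carrier and drug groups. Should nothing but DMSO or PEG work, I will give the least I can in total and calculate animal numbers for the narrower treatment window.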